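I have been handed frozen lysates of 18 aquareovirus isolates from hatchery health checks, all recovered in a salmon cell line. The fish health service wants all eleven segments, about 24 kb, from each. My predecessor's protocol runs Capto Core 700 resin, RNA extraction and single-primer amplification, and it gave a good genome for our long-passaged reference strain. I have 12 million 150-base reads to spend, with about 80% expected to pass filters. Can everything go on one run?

Removing salmon rRNA before reverse transcription is the step I most need to add. The resin traps only molecules below about 700 kDa, so large host RNA probably travels with the virions, and amplification is too unselective to compensate. Avian reovirus field isolates prepared this way typically give just 1–5% viral reads, while depletion usually lifts them above half. Our reference strain is poor reassurance because an adapted virus may simply reach a higher titer.

After two resin rounds and extraction, I will hybridize DNA probes against salmon 18S, 28S and mitochondrial RNAs, digest with RNase H, remove the probes with DNase I, and clean up with beads. Then I will make cDNA and amplify.

For 200× depth, each isolate needs 200 × 24,000 / (150 × 0.8 × viral fraction) reads. At 2%, that is 2 million, so only six fit. At a cautious 10% after depletion, it is 400,000, and all 18 fit.

Those shares are unconfirmed in fish cells, so I will first map a pilot to salmon and virus.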